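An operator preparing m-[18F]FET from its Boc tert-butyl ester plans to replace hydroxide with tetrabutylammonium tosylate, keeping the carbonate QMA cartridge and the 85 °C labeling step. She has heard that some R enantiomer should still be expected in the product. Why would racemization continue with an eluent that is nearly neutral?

Tosylate does not stay neutral. In water, it leaves a carbonate cartridge near pH 9. Base probably removes the alpha proton during heating, and electron-withdrawing Boc likely makes that easier. Expect tosylate to halve hydroxide's roughly 20-point loss of enantiomeric excess (ee). Rinsing the cartridge with water alone, without bicarbonate, lowers aqueous eluate pH, though any ee benefit is uncertain. An N-trityl tert-butyl precursor is the best bet for avoiding the loss, although its advantage may partly reflect other differences. With the present precursor, use tosylate and measure ee by chiral HPLC before and after labeling.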